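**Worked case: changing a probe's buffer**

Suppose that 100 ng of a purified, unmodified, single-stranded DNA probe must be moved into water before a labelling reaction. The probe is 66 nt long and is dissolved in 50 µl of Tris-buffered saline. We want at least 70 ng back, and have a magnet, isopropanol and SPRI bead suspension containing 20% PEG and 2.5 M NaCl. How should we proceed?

Any capture method sends uncaptured material to waste, which matters when the target is of a kind that is poorly collected. Spinning a small vesicle preparation to remove free cargo, for instance, can erase nearly all its signal, probably because few vesicles are recovered.

On beads, the vulnerable material is short DNA. At 7.5% PEG and 41% isopropanol, nearly nine tenths of a 37-mer stays in solution. This sample, however, contains only a 66-mer, which binds almost completely under those conditions.

An ordinary cleanup will do. Add 87 µl of bead suspension and 95 µl of isopropanol, allow binding, and collect the beads. Discard the supernatant, wash, and elute in water.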